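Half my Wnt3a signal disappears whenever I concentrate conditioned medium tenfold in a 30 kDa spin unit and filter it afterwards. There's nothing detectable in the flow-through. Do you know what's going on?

Your Wnt3a is most likely sticking to the membranes. It is lipidated and adsorbs readily, and concentrating it also encourages aggregates that the final filter removes. The empty flow-through fits both, although dilute Wnt there could escape detection.

First, reverse the order. Clear the medium, filter it through 0.22 µm low-binding PVDF or PES, then concentrate it in a regenerated cellulose unit pretreated with 1% BSA and rinsed. Spin at 4 °C in 10 minute bursts, mixing between them, and wash the membrane with a little medium to add to the concentrate. If you need sterility afterwards, use the smallest practical filter, prewetted with serum-containing medium.

To locate the loss, blot the starting medium and the concentrate before and after filtration, all diluted back to the original concentration. This matters because concentrated albumin distorts the gel and can itself weaken the band. Also extract both used membranes with SDS sample buffer. Loss before filtration implicates the spin unit, while loss afterwards points to the filter, with aggregates likely if a 16,000 g spin also removes the signal.

If recovery stays poor, stop at three to fivefold or use the medium unconcentrated. For purely biochemical work, 1% CHAPS helps keep Wnt3a soluble, but it will kill cells at that concentration.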